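Some things matter only in company. Test one of them under easy conditions, and it will seem to make no difference at all.

Consider DNA repair rebuilt from purified proteins. A mutant component can match the normal version at one salt concentration, yet lag when the salt is modestly raised, possibly because its weakened grip on a partner gives way. The verdict "harmless" belongs to the mutation and its surroundings together.

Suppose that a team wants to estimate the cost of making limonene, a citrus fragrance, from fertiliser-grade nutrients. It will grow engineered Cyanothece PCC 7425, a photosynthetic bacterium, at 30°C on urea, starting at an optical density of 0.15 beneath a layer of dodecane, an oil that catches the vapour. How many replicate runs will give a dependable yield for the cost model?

Before counting runs, notice the ingredient being treated as a bystander. If its innocence depends on the surroundings, repetition will only make a biased figure more precise. The oil is like the mutation, and replacing the customary nitrate with urea is like raising the salt. Nobody knows the mechanism in these bacteria, but the combination depresses yield, and the fragrance would look needlessly expensive.

Dodecane that is almost harmless on nitrate stunts thin urea cultures, forfeiting more product than it rescues in the first days. The team should let them grow for about 72 hours before adding it at 20% by volume, though even then it should expect at most about half the nitrate yield. For this and every new medium, it should begin with three flasks each of immediate, delayed and no overlay, check growth, and then replicate the timing that recovers most limonene per litre of culture.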